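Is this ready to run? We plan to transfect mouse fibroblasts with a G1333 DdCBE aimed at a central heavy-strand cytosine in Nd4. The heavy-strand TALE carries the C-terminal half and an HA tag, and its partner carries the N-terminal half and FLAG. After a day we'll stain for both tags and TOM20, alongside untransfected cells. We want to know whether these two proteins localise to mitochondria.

Best answer: Yes, although the layout made me pause. Which anchor holds which piece of a split enzyme can decide which side of its substrate gets modified, probably by setting the way the enzyme faces. With this split, a central cytosine is edited better when G1333-C rides on the TALE recognising the opposite strand, and yours is on the same strand. Your pair may well edit poorly.

For that to mislead you, however, your readout would have to depend on editing. You are scoring where two proteins go. Their targeting signals direct them to mitochondria before either meets the DNA, and the antibodies detect the tags whether or not any cytosine changes. Transfect as planned, set the staining background with the untransfected cells, and score each tag's overlap with TOM20.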